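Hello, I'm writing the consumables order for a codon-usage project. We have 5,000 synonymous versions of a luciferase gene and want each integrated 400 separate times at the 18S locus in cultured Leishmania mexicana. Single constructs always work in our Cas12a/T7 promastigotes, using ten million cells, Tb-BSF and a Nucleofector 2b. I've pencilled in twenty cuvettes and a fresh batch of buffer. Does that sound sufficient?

Those twenty would give you roughly 120,000 integrants, and you need two million. Order the Lonza Basic Parasite Nucleofector kit. Combined with Cas12a cutting, it converts about one cell in 100, some twenty times what Tb-BSF manages with identical pulse settings.

1. Budget 5,000 × 400 ÷ (10⁸ cells × 1%) = 2 cuvettes, and buy at least four reactions.
2. For each reaction, heat-sterilize 20 µL of water holding 10 µg of linear donor and 10 µg of proven 18S crRNA template.
3. Mix this with 10⁸ washed cells in 100 µL of kit reagent, and deliver one X-001 pulse in the cuvette provided.
4. Dilute into 20–50 mL of medium. Begin donor selection at six hours, without dropping Cas12a selection.
5. Split at 10⁷/mL, keeping over two million live transfectants, and check representation against the plasmids by sequencing.

The rate has had little independent confirmation, so spend one reaction on a trial. For both trial and library, plate limiting dilutions promptly, divide −ln(proportion of wells without growth) by input cells per well, and adjust the cuvette count accordingly.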